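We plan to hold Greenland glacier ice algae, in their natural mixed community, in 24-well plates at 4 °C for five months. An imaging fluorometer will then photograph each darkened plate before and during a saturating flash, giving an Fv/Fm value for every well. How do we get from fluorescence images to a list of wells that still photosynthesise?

Darkness and a flash give Fv/Fm = (Fm − F₀)/Fm, photosystem II's potential efficiency. Sustained flow never enters that expression, and these algae, after five months at 4 °C, retain about 0.5 without measurable electron transport.

Flow is light supplied times working efficiency. Assigning half of irradiance E to photosystem II gives rETR = 0.5 × E × (Fm′ − F)/Fm′, where F is illuminated fluorescence and Fm′ its flash peak.

Therefore, dark-adapt for at least five minutes and image nine 20-second steps from darkness upwards, checking your imager's range on fresh algae. List only wells with measurable transport as active.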